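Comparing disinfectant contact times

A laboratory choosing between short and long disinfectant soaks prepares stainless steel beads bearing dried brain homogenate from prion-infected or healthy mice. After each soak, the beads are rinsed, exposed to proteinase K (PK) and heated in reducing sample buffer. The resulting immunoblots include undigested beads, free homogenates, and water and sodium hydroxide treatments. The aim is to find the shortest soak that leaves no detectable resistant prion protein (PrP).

Count PrP as resistant whenever it persists on infected beads under digestion conditions that clear matched healthy-brain beads, even if its bands have not moved. PrP dried and digested on steel can give a weaker signal at the original 25–35 kDa, without the 6–8 kDa decrease seen in suspension. Reading only the truncated region could therefore favor a soak that is too short.

Begin with 25 µg/mL PK for 30 minutes at 37°C with shaking, load equal bead equivalents, and detect with a core antibody. Among the water controls, both bead types must give clear undigested signal. Healthy-brain beads and homogenate must become blank after PK, while infected homogenate must shift normally. Titrate the enzyme if healthy-brain beads retain signal. Then compare each contact time with the water and sodium hydroxide treatments, scoring surviving bands in either region as contamination.

Support for the unshifted pattern is qualitative and confined to one strain and surface, so verify it on your water-treated beads. A soak that yields a blank blot still needs a bioassay to establish loss of infectivity.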